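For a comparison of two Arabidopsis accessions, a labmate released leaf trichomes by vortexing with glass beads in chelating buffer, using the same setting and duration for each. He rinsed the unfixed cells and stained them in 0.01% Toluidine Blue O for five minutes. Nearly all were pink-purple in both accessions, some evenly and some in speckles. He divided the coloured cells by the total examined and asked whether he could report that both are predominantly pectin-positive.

A five-minute stain misleads when trichomes have been freed by gentle stirring, since those cells take up the dye slowly and need about an hour. His were vortexed, and such cells ordinarily colour within five minutes, just as he observed. His timing is therefore appropriate, and there is no reason to repeat the work with a longer incubation. He treated the accessions alike and kept every cell in the denominator. Speckled and uniform pink-purple both indicate acidic pectin, so he can report the fractions and his conclusion as they stand.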